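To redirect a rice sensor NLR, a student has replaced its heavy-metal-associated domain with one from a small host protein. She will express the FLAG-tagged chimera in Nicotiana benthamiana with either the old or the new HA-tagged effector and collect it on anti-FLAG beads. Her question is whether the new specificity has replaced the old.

An effector band arises whenever any part of the bait holds that effector, directly or through a partner. The bait here is a new domain plus an old backbone. It follows that the old effector can appear even with no detectable binding to the purified new domain and no immune response.

To expose the backbone's contribution, she should join the domain's flanks and run this deletion beside wild type and chimera from the start. Few receptors have been examined, so that lane is her own check. Since holding need not mean activating, cell death with the helper decides specificity.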